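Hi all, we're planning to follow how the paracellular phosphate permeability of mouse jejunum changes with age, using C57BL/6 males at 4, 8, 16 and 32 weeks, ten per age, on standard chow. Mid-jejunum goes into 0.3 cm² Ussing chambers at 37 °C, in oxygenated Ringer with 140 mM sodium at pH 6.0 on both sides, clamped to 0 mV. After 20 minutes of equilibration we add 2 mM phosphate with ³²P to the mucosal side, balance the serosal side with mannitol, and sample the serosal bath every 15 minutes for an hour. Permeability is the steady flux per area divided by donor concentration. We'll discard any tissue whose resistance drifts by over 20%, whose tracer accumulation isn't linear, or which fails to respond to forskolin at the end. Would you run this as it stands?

The calculation gives paracellular permeability only if nearly all the tracer passes between cells. At very low phosphate concentrations, high-affinity transport through NaPi-IIb can dominate. At very high concentrations, diffusion swamps the saturated carrier, but osmotic load and calcium precipitation become troublesome. At 2 mM the carrier should be saturated, yet it need not be swamped. An illustrative passive permeability of 5 × 10⁻⁶ cm/s gives 36 nmol/cm² per hour, so even 10 nmol/cm² per hour of active transport would matter.

Nothing in the conditions excludes that route. Sodium at 140 mM supports it, and pH 6.0 does not reliably silence it. Clamping to 0 mV removes the transepithelial electrical force but leaves the apical sodium gradient and membrane potential intact. Adult mice express NaPi-IIb mainly in the ileum, which is reassuring for the older groups, but intestinal expression is generally higher in young animals. A decline in carrier activity after four weeks could therefore look like junctions tightening with age.

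Timing is less worrying. A short run risks incomplete tracer equilibration and a long one risks tissue deterioration, but 80 minutes is reasonable, and the linearity, resistance and forskolin criteria address both. Backflux should be negligible because so little of the donor phosphate crosses 0.3 cm² in an hour. However, healthy tissue transporting phosphate actively would pass every one of those checks.

Removing sodium would suppress the carrier but could also alter the junctions and the forskolin response. Reversing the flux direction is less disruptive, since secretory phosphate movement is predominantly passive.

The protocol should therefore be changed before it is run. Confidence is high that it cannot separate the routes as written, although the actual carrier contribution may prove small. Mount an adjacent segment from each mouse with the phosphate, tracer and mannitol additions reversed, and calculate paracellular permeability from that serosal-to-mucosal flux, using the difference between directions to estimate active absorption at each age.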